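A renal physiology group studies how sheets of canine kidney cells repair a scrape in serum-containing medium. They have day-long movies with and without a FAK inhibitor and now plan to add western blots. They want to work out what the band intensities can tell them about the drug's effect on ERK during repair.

A phospho-ERK band reflects ERK abundance times the fraction phosphorylated, so calculate R = (phospho/total with drug)/(phospho/total with time-matched vehicle). That fraction balances phosphorylation against dephosphorylation. A drug could shift either, so R can exceed one and vary over time.

Indeed, in Caco-2 cells a FAK inhibitor can elevate phospho-ERK within an hour and at 24 hours while reducing FAK phosphorylation and migration. Elsewhere, phospho-ERK falls or holds steady. Therefore, measure R in these kidney cells at both times, test two-sided, and verify inhibition separately with FAK-pY397.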